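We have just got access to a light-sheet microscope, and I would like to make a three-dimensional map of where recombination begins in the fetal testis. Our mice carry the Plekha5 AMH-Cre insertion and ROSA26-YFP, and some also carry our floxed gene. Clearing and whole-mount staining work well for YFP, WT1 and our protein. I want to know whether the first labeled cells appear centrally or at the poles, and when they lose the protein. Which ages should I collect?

Most people would collect closely spaced samples around E14–15, the date quoted for this line. That could give you a set of uniformly labeled testes. The quoted date is only an upper bound: essentially all Sertoli cells can express YFP by E12.5, with the target protein disappearing roughly a day afterward.

Clear a few E12.5 testes first. If the cords are fully labeled, the first cells must be sought earlier, so collect E11.5 gonads and sex them by PCR. Add E13.5 for protein loss and E14.5 for confirmation. Map onset in the animals with wild-type target alleles.

For each embryo, measure the share of Sertoli cells with YFP and, in mutants, the share of YFP-positive cells without protein. Use WT1 plus cord position where cords exist, and mask the PAX8-positive rete. Give each transition as an interval, and claim a starting location only from partly labeled gonads.

Findings differ between labs, and E11.5 has not been established as negative. Check it in your mice, and step back again if necessary.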